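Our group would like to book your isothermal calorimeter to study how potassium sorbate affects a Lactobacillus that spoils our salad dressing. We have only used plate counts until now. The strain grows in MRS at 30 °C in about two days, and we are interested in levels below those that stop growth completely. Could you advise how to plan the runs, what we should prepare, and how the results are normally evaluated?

I would start with one range-finding run, followed by three dose-response runs from independent cultures. Allow four days each at 30 °C, since inhibited cultures grow late.

Fix the pH first, because sorbate acts mainly as the undissociated acid (pKa 4.76) and is weak in ordinary MRS. Use your dressing's pH if the strain grows there, otherwise about 4.5, and check it after adding sorbate. Try 0, 0.025, 0.05, 0.1, 0.2 and 0.4% potassium sorbate, then choose five or six levels that still allow growth, in duplicate or triplicate, with controls and sterile blanks.

Bring pH-adjusted MRS, fresh filter-sterilised 10% sorbate stock and a consistently grown preculture. Inoculate at about 10⁵ CFU/mL and fill ampoules identically, typically 2 to 3 mL in a 4 mL vial. Record the inoculation time, as the first hour is lost to equilibration.

The usual results are growth rate (the slope of log heat flow during the exponential rise), lag, peak height, time to peak and total heat. Plot each against dose relative to the control, and fit an EC50 where the effect passes 50%. Sorbate can increase heat produced per cell, so take final plate counts and pH too.

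Also plot heat flow against cumulative heat, which removes delays, and compare each peak or shoulder with the control's. An inhibitor can alter a later phase while barely changing the early rate, so state which phase and quantity each EC50 describes.

Finally, confirm promising levels in real dressing by plate counts, because oil takes up some of the sorbic acid.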